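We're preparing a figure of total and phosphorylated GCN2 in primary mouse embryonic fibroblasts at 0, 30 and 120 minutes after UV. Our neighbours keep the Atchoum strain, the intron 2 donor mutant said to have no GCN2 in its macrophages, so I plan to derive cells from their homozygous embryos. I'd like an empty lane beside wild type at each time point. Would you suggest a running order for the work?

Get fibroblasts with the exon 12 deletion, Eif2ak4^(tm1.2Dron), for those empty lanes. They show neither total nor phosphorylated GCN2, whereas Atchoum fibroblasts show a total GCN2 band both before and after UV.

The weakened donor probably still allows some transcripts to produce protein. That needn't mean the two cell types differ, since the macrophage assay may have missed a small amount.

Once the cells arrive, run one pilot blot. Load untreated and irradiated lysates from both mutants, together with wild type at full, half, quarter and eighth loads. Probe for total GCN2 with an antibody directed outside any skipped exons, because an empty phospho-GCN2 lane cannot show that the protein is gone.

If a band runs through all three genotypes, suspect cross-reactivity and try a second antibody. A band in Atchoum that the deletion lacks is residual GCN2, though you shouldn't assume it is full-length or active.

Then run the time course with the deletion beside wild type at every point, and include Atchoum only if that allele interests you in itself.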